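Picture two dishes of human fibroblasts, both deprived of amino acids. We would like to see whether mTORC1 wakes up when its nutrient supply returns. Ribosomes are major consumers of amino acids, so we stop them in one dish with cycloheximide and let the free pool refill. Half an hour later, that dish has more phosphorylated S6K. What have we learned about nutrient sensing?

We have learned less than we hoped, because stopping ribosomes also drains the cell of short-lived proteins. Among them is NPRL2, part of the GATOR1 brake on mTORC1. With a half-life of roughly 15 minutes, three quarters would be gone by harvest. We may have released the brake while pressing the accelerator.

Now, that half-life describes overexpressed, tagged protein in one cell line. How much signal the loss explains, if any, is unsettled. Would rapamycin tell us? No, it silences the signal under either explanation.

So supply the nutrients yourself. After 50 minutes of starvation, give one dish a warm, neutral mixture that restores all the medium's amino acids, glutamine included. Give the other a mock addition. Match glucose and any serum, which should be dialyzed. Harvest at ten minutes and divide phospho-T389 by total S6K.

And when your question really requires stalled ribosomes? Then follow NPRL2 through the first half hour, beside vehicle controls. Unless measured amino acids and phosphorylation climb before it declines, you can claim only an effect of blocking translation.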